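Bright light, used to silence inhibitory neurons in awake mouse cortex, can leave the circuit firing in bursts for good. Later trials then sample a disrupted cortex, possibly hiding what those neurons normally contribute to hearing. The advice is to start dim and stop at the first clear effect.

My other reading was on deleting an inhibitory receptor subunit in the adult mouse hypothalamus. The neurons become more excitable, but over weeks they can die, probably from overexcitation. Obesity blamed on altered signalling may really reflect missing cells.

In both, an intervention pushed too hard or too long wrecks the thing under study, while the measurements keep coming.

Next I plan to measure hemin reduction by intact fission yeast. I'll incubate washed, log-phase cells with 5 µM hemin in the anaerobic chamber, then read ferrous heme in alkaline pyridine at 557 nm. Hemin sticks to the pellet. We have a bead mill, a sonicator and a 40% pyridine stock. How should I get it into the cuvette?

Extraction is where I could overdo things. Solvent strength is my light intensity, contact time my weeks of excitation, and the membrane is what has to survive. The mice can't tell me the direction of error. That comes from the yeast Candida albicans, where 40% pyridine makes the ferrous signal creep up, probably as damaged cells spill reductants. I suspect I'd overestimate activity in fission yeast too.

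So no beads or sonication. I'll start with 10% pyridine in 0.2 M NaOH for 1–2 minutes, spin at full speed, and only then take the supernatant to 20%. In a pilot, I'll compare that wash with 20% and 40%, scanning four times within 15 minutes, and adopt the weakest that reads steadily and recovers enough heme, judged after dithionite.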